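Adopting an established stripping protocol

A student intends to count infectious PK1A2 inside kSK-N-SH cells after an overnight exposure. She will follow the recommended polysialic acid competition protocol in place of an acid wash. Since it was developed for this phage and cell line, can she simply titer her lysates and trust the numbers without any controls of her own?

She has chosen correctly, but verification is part of the measurement. Cold acid leaves PK1A2 attached and alters these cells, whereas the complete protocol clears all visible surface phage without apparent changes in morphology. It consists of washing twice with medium, incubating three times for five minutes in medium with 1 mg/mL polysialic acid at 37 °C under 5% CO₂, and washing five times with PBS.

A plaque assay can detect particles that microscopy misses, so every run needs matched, unlysed cells. After brief trypsinization, a four-minute spin at 400 × g and two PBS washes, she should titer intact cells beside a lysate prepared to preserve infectivity. The intact titer should be much the smaller.

To validate removal, she should bind fluorescent phage at 4 °C and compare unstripped wells with wells stripped with and without competitor. The full procedure should bring surface signal to background, although some phage may enter during the warm steps.

She should run that validation first, keep the protocol whole, and subtract the unlysed titer from every lysate result.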